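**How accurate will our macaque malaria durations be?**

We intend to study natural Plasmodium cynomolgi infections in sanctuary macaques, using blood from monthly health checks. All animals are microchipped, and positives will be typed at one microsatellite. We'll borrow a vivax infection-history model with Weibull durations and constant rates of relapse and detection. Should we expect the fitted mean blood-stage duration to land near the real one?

**Best answer**

Mixing up animals would be most people's first fear, but the microchips take care of it.

You have less certainty about the identity of each episode. When occasional snapshots show the same tag, and a new episode can inherit that tag, the software has to decide where one ends and another begins. Its mistakes need not cancel.

Like vivax, cynomolgi relapses from dormant liver stages, potentially with the same allele. In vivax, this type of model tends to insert too many breaks, underestimating both blood-stage duration and time to relapse. I suspect yours will too, making the macaques seem quicker to clear parasites than they are. That is an extrapolation, though, and I can't give you its size.

To settle it, generate artificial cohorts on your monthly schedule with known durations, some several times your fitted value. Vary shape, detectability and relapse rate too, and refit with the priors untouched. If splitting is at work, a plot of estimated against true duration should fall below the line of equality. Until you have shown that long infections are recovered, read your estimate as one would for vivax, as a likely minimum with the true mean possibly much higher.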